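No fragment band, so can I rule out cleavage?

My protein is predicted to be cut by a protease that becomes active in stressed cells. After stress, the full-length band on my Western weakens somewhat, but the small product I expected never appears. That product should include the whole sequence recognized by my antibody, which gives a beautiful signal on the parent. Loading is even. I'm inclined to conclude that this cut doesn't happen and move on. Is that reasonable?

Find out whether your blot can see that particular product before you rule anything out. An antibody may recognize the parent strongly yet barely register a fragment carrying the identical epitope, so your bright upper band is an inadequate positive control. Support for this comes from just one protein, but checking yours is straightforward.

Treat purified substrate with tenfold steps of protease and look for a dose where the product accumulates. Confirm its identity by mass spectrometry. Split that digest between a Coomassie gel and a Western. If the product stains clearly but hardly blots, you have a blind spot and need another antibody or targeted mass spectrometry of gel slices.

Next, estimate its relative molar amount as stain intensity divided by sequence-calculated mass. Add a dilution series of digest to already denatured lysate and blot as usual. Would you see the product if a biologically meaningful share of your cellular protein had become that fragment? If so, you can report that it did not accumulate above that limit. Otherwise, the empty space is inconclusive.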